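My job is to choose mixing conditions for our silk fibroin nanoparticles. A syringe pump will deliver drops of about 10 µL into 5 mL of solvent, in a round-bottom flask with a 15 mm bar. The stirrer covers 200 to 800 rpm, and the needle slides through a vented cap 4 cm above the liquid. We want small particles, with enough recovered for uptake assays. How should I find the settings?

The dial is the obvious control, but that sliding needle also sets how fast the feed hits the liquid. In a small vessel, a drop that lands with some speed probably penetrates to where the flow can carry it away, whereas one released at the surface stays there a while. If I leave the needle low and explore speed alone, I could end up stirring much harder than necessary. That might be expensive with silk, where, at least with a raised needle, going from gentle to hard stirring can cost about two thirds of the yield.

At 400 to 800 rpm, I should expect a 3.5 cm fall to mix five to eight times faster, while doubling the speed buys three to five times. At 200 rpm the fall may buy nothing, so I can't tune the two separately.

I'll cross 0, 1.75 and 3.5 cm, measured from the liquid and clamped, with 200, 400 and 800 rpm. For each, I'll add one drop of equivalent base to acidified methyl red and thymol blue in 70% ethanol, film four repeats at 240 frames per second, and time the 95% approach to uniform colour. Then I'll try silk, keeping flow rate and needle bore constant, starting at 1.75 cm and 400 rpm and choosing on size, polydispersity and yield.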